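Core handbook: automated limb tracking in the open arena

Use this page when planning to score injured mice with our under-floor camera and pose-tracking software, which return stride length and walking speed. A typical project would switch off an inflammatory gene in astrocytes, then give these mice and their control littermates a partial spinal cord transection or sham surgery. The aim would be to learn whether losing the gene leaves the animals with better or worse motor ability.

1. **Add a swim test to the final tracking session.** Film mice at 25–30°C and calculate speed from continuous swims without wall contact. Walking alone can give the wrong ranking: female Mir21 knockouts with 12 weeks of neck cord compression take shorter strides than wild types, yet swim faster and stay longer on a rotarod. Nothing in that tells us whether your line will follow suit, but if it does, tracking would make the better performers look worse.

2. **Test shams of both genotypes, and compare strides at matched walking speed.** A line can walk differently without injury, and pace itself changes stride.

3. **Measure sensitivity, because guarding against pain is a candidate cause of short steps.** Acclimatize mice for an hour, touch each paw ten times with a 0.4 g von Frey filament, and count withdrawals. Do this before surgery too, dropping mice with more than two withdrawals then from this analysis. For heat, average three tail flick latencies.

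4. **Use the rotarod, an accelerating rod, as a second performance measure.** Train at low speed for 30 minutes daily over five days. Average three runs from 3.5 to 35 rpm, capped at 500 seconds. Shams hit the cap, so compare them in water. Endpoint-only testing costs you earlier scores but is a precaution against training serving as rehabilitation.

5. **Compare the rankings.** When gait and swimming agree, continue with tracking. When they conflict and shams show the same gait difference, it is a baseline trait, so compare each genotype with its own shams.

6. **Follow up a conflict confined to injured mice.** The first thing to try is repeating tracking and filaments with a non-sedating analgesic and with vehicle. If only the analgesic closes the gait gap, guarding gains support. If sensitivity drops but the gap stays, paw sensitivity is an unlikely cause, although neck pain could contribute. If neither moves, the test is inconclusive.

7. **Match each claim to its test, since performance tasks could also be affected by pain or overlook deficits.** Use tracking to describe spontaneous walking, and give conflicting performance results their own report.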